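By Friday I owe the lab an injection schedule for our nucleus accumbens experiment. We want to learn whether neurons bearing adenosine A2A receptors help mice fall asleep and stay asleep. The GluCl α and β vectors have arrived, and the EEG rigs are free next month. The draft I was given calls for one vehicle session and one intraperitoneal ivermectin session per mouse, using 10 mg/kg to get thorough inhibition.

The dose is the first thing I'll change. Mice given 10 mg/kg can stay awake longer and lose NREM and REM from the drug alone, so this draft could appear to confirm our hypothesis even if the vectors failed. Yet a cautious 2.5 mg/kg might leave sleep untouched despite good expression. I'll pencil in 5 mg/kg, knowing that support for it is sparse and may not carry over to our strain, vehicle or cells.

The schedule therefore needs a pilot. Operated controls expressing just β, which cannot make a channel, get a 24-hour baseline and at least 48 hours of recording after dosing. Any shifted state disqualifies the dose, and intervals too wide to exclude our target effect mean I need more data. Electrophysiology must also show inhibition with both subunits.

For the main run, I'll book vehicle and then ivermectin at the same hour for both groups, with four recording days scored by day and lighting phase. Our answer will be the α-plus-β animals' change from vehicle minus the controls' change, tested as an interaction.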